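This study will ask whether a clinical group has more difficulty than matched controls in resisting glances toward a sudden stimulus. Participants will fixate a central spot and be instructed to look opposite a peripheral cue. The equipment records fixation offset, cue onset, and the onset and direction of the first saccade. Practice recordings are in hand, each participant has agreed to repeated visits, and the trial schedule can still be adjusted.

We will compare accuracy as a function of raw processing time (rPT), defined as saccade onset minus cue onset. Overall accuracy would confound reflexive capture with rule lapses and response timing, so a slower group could appear better controlled.

Obtaining short rPTs is the priority. Fixation offset will be the go signal, preceding the cue unpredictably by 0–350 ms, with a deadline 450 ms after offset. Fast guesses will be retained. We will collect several thousand trials per participant, covering 0–300 ms and especially 70–170 ms.

Saccades within 45° of the goal will count as correct, and those within 45° of the cue as errors. For each participant, we will plot correct / (correct + errors) in sliding 30 ms bins and fit a curve that permits a dip. The primary outcome is the rPT of recovery to 75%. Secondary outcomes are the dip below chance and one minus plateau accuracy. All will receive bootstrap intervals.

We expect capture near 100 ms, but published results are mixed. The analyst must locate each group's dip and plateau in pilot data, extending the deadline if accuracy is still rising.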